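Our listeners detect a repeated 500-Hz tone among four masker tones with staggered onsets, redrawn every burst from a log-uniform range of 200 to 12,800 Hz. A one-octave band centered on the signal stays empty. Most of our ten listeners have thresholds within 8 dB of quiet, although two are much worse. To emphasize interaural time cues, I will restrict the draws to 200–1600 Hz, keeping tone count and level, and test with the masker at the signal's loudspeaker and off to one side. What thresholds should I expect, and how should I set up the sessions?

Plan for co-located thresholds to rise by roughly 20 dB, even though the empty band is unchanged.

Your usable range shrinks from five octaves to two, so nearby energy rises by only 10 log10(5/2), or 4 dB. But with sparse random tones, detection depends largely on hearing the signal as separate from the masker. Most people manage that easily with widely scattered tones. When all the tones fall within about three octaves around the signal, that ease largely disappears, and masking can match that from tones inside the empty band.

1. Measure quiet thresholds and subtract each person's value from their masked thresholds. Your eight good listeners have the most room to worsen. The other two may change little, so expect the group to become more alike.
2. Measure an energetic reference with four tones at the same level and timing, all within a third of an octave of 500 Hz. Use it as your first estimate of the narrow-range, co-located threshold.
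3. Start staircases comfortably above that estimate. Until you have it, raise starting levels and upper limits by about 20 dB, within safe listening levels.
4. Interleave both ranges in the same listeners. Add a condition matching tones per octave, such as ten tones over the broad range, to separate bandwidth from density.
5. Compute spatial release as co-located minus separated threshold within each range.
6. Check individuals for floor effects. Someone only 5 dB above quiet has about 5 dB to recover, yet may show tens of decibels of release with the narrow masker. Strong masking makes room for release without guaranteeing it.

The 20-dB figure rests on limited evidence, and the mechanism is unsettled. Check it against your first interleaved runs before fixing the settings for everyone.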